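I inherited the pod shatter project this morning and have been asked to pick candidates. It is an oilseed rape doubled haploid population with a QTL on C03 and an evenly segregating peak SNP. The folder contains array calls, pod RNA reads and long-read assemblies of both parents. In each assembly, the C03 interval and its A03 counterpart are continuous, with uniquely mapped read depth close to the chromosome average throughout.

My first question is whether I really have two alleles to compare. In this crop, a respectable SNP can sit within a segment missing from one parent, probably because the probe picks up the homoeologue. That requires an actual loss, which would leave almost no reads over the C interval and, if A had replaced it, about double depth over A.

Here both parents have both regions, assembled continuously and covered at ordinary depth. That settles presence. Sequencing a shared amplicon would tell me nothing new, and I have no exchange junctions to hunt for. I will treat this as a normal allelic QTL.

I will align the two C03 intervals, list the substitutions and small indels, and flag those that alter proteins, splice sites or likely promoters. Then I will see which genes are expressed in pods and whether the parents differ, counting reads assignable to the C copy. Recombinant lines should trim the list further. The strongest remaining genes go forward for functional testing, and I can start the alignment today.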